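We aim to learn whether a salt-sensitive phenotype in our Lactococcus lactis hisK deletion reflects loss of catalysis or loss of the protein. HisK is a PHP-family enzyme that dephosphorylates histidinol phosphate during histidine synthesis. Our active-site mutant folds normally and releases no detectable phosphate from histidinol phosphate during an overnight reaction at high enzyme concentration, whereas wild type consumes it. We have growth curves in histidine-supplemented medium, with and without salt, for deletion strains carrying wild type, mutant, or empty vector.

We will analyze these data as a standard complementation experiment. Extra validation is needed when a mutant has been declared inactive using only substitutes for its physiological substrate. For example, a PHP tyrosine phosphatase mutant may ignore pNPP and phosphopeptides yet still act on its partner kinase. Here, histidinol phosphate is itself the physiological substrate, and the long reaction gave weak activity every chance to appear. No further substrate assay is planned.

We will estimate growth rate for each independent culture and express the rate with salt as a fraction of the rate without it. After confirming comparable HisK abundance, we will compare the mutant with both control strains and report the differences with confidence intervals. Wild type must restore tolerance for the comparison to be informative.

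If the mutant resembles empty vector, we will conclude that tolerance probably requires catalysis. If it resembles wild type, we will report support for a role independent of histidinol phosphate hydrolysis. An intermediate value will be reported as partial rescue.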